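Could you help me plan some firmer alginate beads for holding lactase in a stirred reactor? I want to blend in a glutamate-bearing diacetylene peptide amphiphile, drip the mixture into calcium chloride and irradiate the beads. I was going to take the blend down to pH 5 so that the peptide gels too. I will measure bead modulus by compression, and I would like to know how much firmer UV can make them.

Set the peptide, alginate, enzyme and calcium bath to pH 7, and leave out the acid. A known peptide of this type polymerizes well at pH 7 but noticeably less at pH 5, where its irradiated PEG composites reach only about half the stiffness. That is a good reason to check before acidifying alginate.

Calcium-set alginate containing that peptide still stiffens severalfold under UV, so your approach is reasonable. Whether calcium takes anything away from polymerization remains an open question.

Make four 5 mM samples of your peptide: pH 5, pH 7, pH 9, and pH 7 with calcium. Irradiate them identically for 15 minutes and compare how much the integrated 400–700 nm absorbance grows. If one clouds, dilute all four equally and try again. If calcium clearly gives at least the salt-free gain, keep your order of steps. If salt-free pH 7 leads, also try irradiating the blend in molds before adding calcium.

Make your first batch at pH 7, and adopt whichever order gives the higher cured modulus, measuring before and after UV.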